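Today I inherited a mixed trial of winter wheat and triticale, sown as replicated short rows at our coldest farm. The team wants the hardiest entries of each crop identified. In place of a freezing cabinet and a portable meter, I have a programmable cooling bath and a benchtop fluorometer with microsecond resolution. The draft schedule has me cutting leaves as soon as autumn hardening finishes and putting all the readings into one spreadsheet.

Fluorescence from freeze-thawed leaves of these crops reflects plant survival better after the plants have lived through weeks of natural frost. Their thylakoids may need those freezes to match the tolerance of the whole plant, though this is unproven. Different equipment will not rescue leaves picked too soon, so the schedule has to move.

1. I will sample around February, before spring growth, taking about ten visibly undamaged leaves per entry across replicates.
2. I will seal them in watertight bags with ice for nucleation. In darkness, the bath will cool from 0 to −18 °C at 1.5 °C per hour, hold for four hours and return at the same rate to 2 °C.
3. After 30 dark minutes at room temperature, I will apply a saturating pulse and record minimum fluorescence Fo, F300 at 300 µs, FJ at 2 ms and the maximum, Fm.
4. My spreadsheet needs φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).
5. My four scores are trapping, TRo/CS = φPo × Fo; electron transport, ETo/CS = φPo × (1 − VJ) × Fo; and the reaction-center densities, RC/CSo = φPo × (VJ/Mo) × Fo and RC/CSm = φPo × (VJ/Mo) × Fm. Higher means hardier. Fv/Fm alone is less dependable.
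6. Before ranking, I will correlate entry means with dissipation, DIo/CS = Fo − TRo/CS, keeping crops and dates separate. All four correlations should be negative, roughly −0.4 to −0.8. Positive or mixed signs send me back for later leaves, without my needing any survival counts.
7. If that passes, I expect positive correlations with ETo/RC = (Mo/VJ)(1 − VJ). Their absence hints at excessive field injury, but is only a warning.

Both checks were worked out after the fact, and badly damaged foliage could defeat the assay. I will reserve whole plants for regrowth tests of the finalists.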